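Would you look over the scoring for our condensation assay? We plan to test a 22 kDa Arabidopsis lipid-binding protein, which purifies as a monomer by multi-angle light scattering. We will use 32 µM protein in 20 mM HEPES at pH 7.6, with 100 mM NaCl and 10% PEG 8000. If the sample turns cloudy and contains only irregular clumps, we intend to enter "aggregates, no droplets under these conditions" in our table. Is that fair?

That entry would be fair. Clumps call for a second test when the starting material is a stable oligomer. Synechocystis IM30, for example, aggregates in PEG and salt as purified, but forms droplets after its barrels are disassembled with urea or by mutation. Your light scattering identifies a monomer, so you have no assembly to undo. Adding urea would risk loosening the fold of the protein you want to describe, and you should leave it out.

Prepare the mixture as you propose, together with a sample of protein in buffer alone and a protein-free blank containing PEG and salt. Read turbidity at 350 nm five minutes after mixing. At fifteen minutes, inspect several fields by differential interference contrast microscopy, and base the score on those images, because cloudiness accompanies both aggregates and droplets. The buffer sample will show whether any clumps were present before crowding.

If that control is clear and the crowded sample holds only irregular particles, enter the result exactly as you have worded it and move to your next protein.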